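Why would heart tissue in serum-free culture yield well once and poorly thereafter? It may still be releasing cells. The harvesting protease probably strips the dish's fibronectin coating, so newcomers cannot attach. An enzyme added for one job can act on other proteins within reach, leaving a deficit that passes for biology.

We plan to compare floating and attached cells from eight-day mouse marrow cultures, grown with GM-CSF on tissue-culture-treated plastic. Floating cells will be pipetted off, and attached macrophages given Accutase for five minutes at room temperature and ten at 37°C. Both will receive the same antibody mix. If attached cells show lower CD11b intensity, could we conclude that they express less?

Only one population undergoes digestion, and digestion can deplete any accessible protein. CD11b stands where the fibronectin stood, so the attached cells will read too low. A harvesting loss could be reported as a difference in expression, and the conclusion would not follow.

This warm Accutase schedule reduces CD11b staining on these macrophages, probably by proteolysis. Recoating can repair a dish, but here the signal has to be protected from the start. Digest for ten minutes entirely at room temperature, collect into cold medium with 10% serum, then gently scrape and pool the rest. Harvest a parallel dish by scraping after 15 minutes in EDTA on ice. Accept lower surface expression only if live cells show it after both harvests.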